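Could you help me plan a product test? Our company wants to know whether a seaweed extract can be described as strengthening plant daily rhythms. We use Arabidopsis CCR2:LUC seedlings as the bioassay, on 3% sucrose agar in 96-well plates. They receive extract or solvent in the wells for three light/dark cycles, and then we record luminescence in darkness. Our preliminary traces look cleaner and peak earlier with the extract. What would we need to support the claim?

First establish whether your controls deteriorate during dosing. Three cycles in wells can damp rhythms, delay peaks by about three hours and leave around a quarter of seedlings unfitted. An extract that merely prevented this would look as though it strengthened and advanced the clock. Evidence for the effect is limited to one laboratory, so measure it in yours.

1. Prepare solvent and extract groups with zero to three cycles in wells, all equally old at recording. Transfer late in the light period and start recording at dusk.
2. Analyze a fixed window of at least three cycles by FFT nonlinear least squares, noting damping and second-peak phase.
3. Report the percentage unfitted. Score weakness as (sum of fitted relative amplitude errors + number unfitted) / all seedlings, so the poorest rhythms still count.
4. Plot each measure against dosing time. If controls worsen while treated seedlings only stay near freshly loaded controls, your claim should be limited to protection under these assay conditions.

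For routine testing, use the shortest effective exposure for every group, with spare seedlings to cover failures.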